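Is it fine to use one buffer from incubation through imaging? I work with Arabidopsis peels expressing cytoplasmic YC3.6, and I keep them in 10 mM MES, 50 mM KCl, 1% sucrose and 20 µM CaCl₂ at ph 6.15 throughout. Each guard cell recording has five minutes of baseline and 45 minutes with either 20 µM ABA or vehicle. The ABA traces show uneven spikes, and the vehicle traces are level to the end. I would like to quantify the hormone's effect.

Yes, you can keep your buffer and analyze the recordings you have.

The time to change it is when you image Arabidopsis guard cell nuclei with a sensor such as NLS-R-GECO1. There, as little as 20 µM CaCl₂ can produce repeated fluctuations that pass for hormone responses, even alongside 50 mM KCl. The remedy is to open stomata in the complete recipe and then record without added calcium.

You are measuring the cytoplasm with YC3.6, for which complete opening buffer is a workable baseline. Your level vehicle traces show that it is not generating spikes in your preparation. Withdrawing calcium would have no background to remove, and a long withdrawal could weaken the response.

Go ahead in the ordinary way. Subtract the image background from each channel, calculate the acceptor-to-donor emission ratio, and express it relative to each cell's mean ratio before treatment. Set a peak threshold above your noise, then compare peak counts and areas under the curve between ABA and vehicle. You can attribute the extra activity to ABA.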